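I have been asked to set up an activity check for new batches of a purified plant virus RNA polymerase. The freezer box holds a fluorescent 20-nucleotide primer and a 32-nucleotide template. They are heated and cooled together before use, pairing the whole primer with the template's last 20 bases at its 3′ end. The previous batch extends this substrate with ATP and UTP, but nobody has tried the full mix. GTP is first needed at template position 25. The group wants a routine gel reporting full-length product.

Is there any reason to redesign the primer before moving to four NTPs? I know of one way that a partial mix can mislead. Some promoter-binding polymerases grip a single-stranded template end so that only a couple of bases are available for pairing. A primer reaching past the base in the incoming nucleotide site then seats badly, and the NTP matching that base can abolish extension, probably by competing with it.

That requires a tiny overlap whose position is set by the protein. Mine is a 20-base-pair duplex formed before the enzyme arrives, so the concern does not apply. Stable pairing is what I want, and I will keep the primer.

1. I will mix the primer with a slight excess of template in RNase-free annealing buffer without magnesium, heat briefly, and cool slowly. A native gel will show whether free primer remains.

2. I will incubate the duplex with equal concentrations of the old and new enzyme in our usual reaction buffer, including controls without enzyme and without NTPs.

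3. I will start one set of reactions with all four NTPs and another without GTP. Product length is primer length plus the last position copied, minus the overlap. That predicts 20 + 32 − 20 = 32 nucleotides for complete extension and 24 for the stall.

4. I will take samples at several times, quench them in formamide with EDTA, heat them, and run a denaturing gel with size markers.

5. For each lane, I will divide the full-length signal by the total signal. I will compare batches over the early period when this fraction rises linearly, and repeat the reactions to see how much they vary.

If a new batch is weak while the old one works alongside it, I will check its concentration, purity and nuclease contamination.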